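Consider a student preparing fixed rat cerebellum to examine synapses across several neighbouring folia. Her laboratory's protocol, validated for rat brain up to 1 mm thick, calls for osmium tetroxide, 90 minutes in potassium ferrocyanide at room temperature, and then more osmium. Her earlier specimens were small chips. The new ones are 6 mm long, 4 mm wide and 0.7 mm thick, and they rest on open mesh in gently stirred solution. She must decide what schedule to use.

Calling these specimens large and extending their baths would mistake width for penetration distance. Ferrocyanide timing needs fresh attention when tissue is thicker than about 1 mm, because a short bath may leave the core undertreated while a long one removes osmium from the surface. These slabs are only 0.7 mm thick, with both faces exposed, so no point lies more than 0.35 mm from the solution. They fall within the validated range. The student should run the existing protocol in full, keeping both the 90 minutes and the second osmium step.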